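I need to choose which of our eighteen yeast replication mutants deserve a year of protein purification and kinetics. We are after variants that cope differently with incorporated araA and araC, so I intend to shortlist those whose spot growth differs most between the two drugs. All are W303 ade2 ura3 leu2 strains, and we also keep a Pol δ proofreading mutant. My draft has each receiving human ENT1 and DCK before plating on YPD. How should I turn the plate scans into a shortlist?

Build the panel with human adenosine kinase (ADK) plus DCK, and collect your scans on defined medium before ranking anything. Under those conditions, the main barrier to both drugs is their first phosphorylation, and the cells' own uptake is adequate. Your draft relies on DCK for araA, a relatively poor substrate. Mutants could therefore look araC-specific merely because little araA was activated, sending you to purify the wrong proteins.

1. Integrate one construct at LEU2, with ADK between the TEF1 promoter and CYC1 terminator and DCK between the ADH1 promoter and terminator. Leave out ENT1.
2. Restore ADE2 and URA3 separately. Pour defined plates without thiamine, adenine, uracil and leucine. Omitting thiamine may derepress native transporters, and you should keep the omission even though that explanation is unproven.
3. Titrate each drug, beginning around 10–20 μM, on the engineered parent, a kinase-free control and the engineered Pol δ proofreading mutant. For each drug, pick a dose that spares the parent and inhibits the mutant.
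4. Spot threefold dilutions of the panel on those doses and on drug-free plates, and scan over five days.
5. Blot every strain for both kinases, since uneven expression can imitate a drug preference. Add ENT1 only if the positive control responds weakly despite confirmed expression.
6. Run gemcitabine as a specificity control. A simple proofreading defect should leave a strain about as sensitive to it as the parent.
7. Express each strain's growth on drug relative to its untreated growth, then divide by the same ratio for the parent. Shortlist mutants whose araA and araC scores differ reproducibly at comparable kinase levels.

The pair is known to suffice in W303, but assigning araA to ADK and araC to DCK rests on substrate preferences. Test single-kinase strains if your interpretation depends on that assignment.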